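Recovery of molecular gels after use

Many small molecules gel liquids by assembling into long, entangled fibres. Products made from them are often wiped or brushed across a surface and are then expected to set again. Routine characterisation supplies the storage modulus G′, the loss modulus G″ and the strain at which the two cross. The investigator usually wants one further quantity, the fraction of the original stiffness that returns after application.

That fraction depends on how hard the gel was deformed. Recovery can be nearly complete after 100% strain, even at dozens of times the crossover, and almost absent after several hundred percent. Liquid-like behaviour therefore cannot be taken as proof that the network was destroyed. Tests should extend to about 700%.

1. Sweep each gel from 0.01% to 1000% at 1 Hz, and select a probe strain that is linear for all.
2. Obtain a steady baseline, G′₀, on unsheared material.
3. Deform at 100% for 3 minutes and probe for 30. Continue in 100% increments through 700%.
4. Compute percentage recovery as 100 × recovered G′ / G′₀ throughout.
5. Confirm on fresh portions at 100%, 700% and the half-recovery strain, using three cycles of 10 minutes of deformation and 50 of recovery.
6. Check weak recovery by inspecting the edge and repeating with rough plates.

State strains and durations alongside both mild and severe values, giving the latter priority for spreadable products. The upper limit is provisional, and polymer or colloidal gels may respond differently.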